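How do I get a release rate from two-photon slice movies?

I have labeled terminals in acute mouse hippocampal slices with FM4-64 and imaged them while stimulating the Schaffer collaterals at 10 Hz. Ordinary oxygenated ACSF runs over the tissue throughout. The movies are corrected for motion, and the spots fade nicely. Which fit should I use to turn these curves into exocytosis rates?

**Best answer:** People usually fit an exponential, but that underestimates exocytosis whenever membrane is retrieved before its FM4-64 escapes. Your ACSF only sweeps away dye that has already come off.

Collect new movies with a β-cyclodextrin scavenger, around 1 mM Advasep-7 or Captisol, perfusing during the stimulation itself. Then repeat with FM2-10 plus scavenger. That dye unbinds much sooner, so matching rates support adequate clearance, while faster destaining means you need better clearance before fitting. Do run this control, because the evidence here comes from cultures and other labs' results are mixed.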